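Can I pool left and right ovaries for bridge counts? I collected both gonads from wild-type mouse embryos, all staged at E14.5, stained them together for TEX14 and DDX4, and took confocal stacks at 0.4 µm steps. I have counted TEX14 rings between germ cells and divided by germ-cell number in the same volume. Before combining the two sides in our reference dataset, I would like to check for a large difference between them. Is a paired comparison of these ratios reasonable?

TEX14 accumulates on bridges after they form, so how well it counts them depends on how mature they are. That causes trouble in early ovaries. At E12.5 it marks only about half of the bridges that RacGAP reveals, and a comparison with older tissue can make maturation look like a gain in connections. There you would count with RacGAP and score TEX14 separately.

Your ovaries are all wild type at E14.5, when roughly nine in ten bridges carry TEX14, and each pair comes from one embryo. You have no age or genotype difference to skew the labeling, so your paired comparison is reasonable as planned.

Calculate rings per germ cell for each ovary, subtract right from left within each embryo, and report the mean difference with its confidence interval. If that interval excludes any difference large enough to matter to you, combine the sides, keeping the embryo as the replicate. Describe the measurement as TEX14-positive bridges per germ cell, which at this stage should fall only slightly below the total.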